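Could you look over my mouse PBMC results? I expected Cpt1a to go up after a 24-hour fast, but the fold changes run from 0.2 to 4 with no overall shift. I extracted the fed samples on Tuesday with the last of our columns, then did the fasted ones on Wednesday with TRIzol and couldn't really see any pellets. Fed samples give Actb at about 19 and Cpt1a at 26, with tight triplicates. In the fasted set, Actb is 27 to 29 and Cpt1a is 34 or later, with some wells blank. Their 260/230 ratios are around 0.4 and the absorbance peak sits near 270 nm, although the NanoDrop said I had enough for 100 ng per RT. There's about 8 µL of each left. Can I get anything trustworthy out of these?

Probably not a trustworthy fold change, so this run says nothing about Cpt1a either way. The 270 nm peak and low 260/230 indicate phenol carryover, so the NanoDrop was largely reading TRIzol. Most likely you lost much of the RNA at precipitation, possibly with inhibition on top. Actb is about 500-fold down, leaving Cpt1a at the detection limit, where scatter is expected. Extraction method is also completely confounded with fasting, which no cleanup can fix.

To see what is salvageable:

- Run Actb on fasted cDNA neat and diluted 1:10, alongside a fed control. A shift of about 3.3 cycles argues against PCR inhibition, while a much smaller one supports it.
- Spike 1 µL of fasted RNA into a fed RNA reverse transcription. A later Ct than fed alone means inhibition. Otherwise, there is simply too little RNA, and I'd stop.
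- If it is inhibited, clean up the remainder on a microcolumn and reverse transcribe as much as possible. Treat the result as exploratory, even if Cpt1a comes below about 32 with tight replicates.

For a real answer, repeat with one method and both groups in every batch. Lysates will keep at −80 until columns arrive. If you use TRIzol, add 15 µg of GlycoBlue before the isopropanol and wash twice with 75% ethanol. Quantify by fluorescence and add Rplp0, since fasting can shift Actb.

Even with good RNA, Cpt1a may not rise in mouse PBMCs after a 24-hour fast, so include Srebf1, Insig1 and Scd1, which tend to fall as insulin drops. This varies between labs, so check it on a few fed and fasted samples first.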